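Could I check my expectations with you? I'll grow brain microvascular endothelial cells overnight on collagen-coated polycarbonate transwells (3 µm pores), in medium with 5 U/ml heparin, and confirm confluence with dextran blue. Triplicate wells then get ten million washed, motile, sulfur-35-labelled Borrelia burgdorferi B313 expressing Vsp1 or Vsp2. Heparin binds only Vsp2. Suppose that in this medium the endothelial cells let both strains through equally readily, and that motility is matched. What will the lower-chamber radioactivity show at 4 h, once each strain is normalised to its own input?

The spirochetes have two barriers to cross, the cells and then the collagen-coated filter, so I'd first ask whether the filter could favour one strain. Borrelia are only about 0.2 to 0.3 µm wide and swim end-on, which makes a 3 µm pore roomy, and a thin collagen coat is little obstacle to an organism that moves well through connective tissue. Some will be delayed or stick, but both strains share the B313 background, shape and motility, so that should lower both counts alike.

To skew the comparison, one Vsp would have to grip the coating much more strongly. Vsp2 does bind heparin, but that is an affinity for sulfated sugars, which collagen itself doesn't offer. The soluble heparin would also tend to compete with any such sites in matrix the cells lay down overnight. I see no good reason to expect selective trapping.

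So at 4 h you should find about the same percentage of input radioactivity in the lower chamber for both strains, with a Vsp2 to Vsp1 ratio near one, within the scatter of your triplicates.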